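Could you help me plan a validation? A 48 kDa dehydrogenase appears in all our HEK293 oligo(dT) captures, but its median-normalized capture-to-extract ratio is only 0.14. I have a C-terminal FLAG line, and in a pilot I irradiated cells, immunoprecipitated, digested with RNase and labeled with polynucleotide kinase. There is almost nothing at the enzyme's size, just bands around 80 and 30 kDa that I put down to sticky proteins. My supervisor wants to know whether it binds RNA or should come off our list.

Keep it on the list for now, because either band could be your enzyme. Reading only the predicted position assumes that all copies bind alike, whereas a low capture ratio could also come from a few copies that bind well and migrate differently.

1. Repeat with FLAG cells plus and minus UV, parental cells and a known RNA binder. Wash with 1 M NaCl, and load inputs beside the immunoprecipitates.

2. Record radioactivity from the uncut membrane, then probe it for FLAG, taking short and long exposures.

3. Align the images. This is the decisive step: does either radioactive band sit on a FLAG band, however faint? Both signals must be missing from parental cells, and the label must depend on UV. Unmatched label could come from a partner.

4. Examine those positions in the unirradiated lane. An unlabeled FLAG band there means that crosslinked RNA did not cause the shift. For a band seen only after UV, titrate RNase and consider an RNA adduct or crosslinked partner.

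5. Test for cleavage after lysis, particularly at 30 kDa. Proteases work in unirradiated lysate too, so step 4 cannot exclude them. See whether the band grows as lysate stands, fades with inhibitors or vanishes with an N-terminal tag.

6. For each species, calculate (radioactivity minus background) divided by its own unsaturated FLAG signal. Estimate its cellular share from the input, since the beads may enrich it. A blank main band could still carry RNA that the kinase reaches poorly.

7. If any condition improves this enzyme's capture, repeat there. The minor form and its label should increase together.

Report a binding subpopulation only if the signals match, the controls hold and cleavage is excluded. Evidence for this pattern is still slim, so follow up with denaturing repurification and mass spectrometry. If no specific label remains, call binding unconfirmed, as crosslinking can be inefficient.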